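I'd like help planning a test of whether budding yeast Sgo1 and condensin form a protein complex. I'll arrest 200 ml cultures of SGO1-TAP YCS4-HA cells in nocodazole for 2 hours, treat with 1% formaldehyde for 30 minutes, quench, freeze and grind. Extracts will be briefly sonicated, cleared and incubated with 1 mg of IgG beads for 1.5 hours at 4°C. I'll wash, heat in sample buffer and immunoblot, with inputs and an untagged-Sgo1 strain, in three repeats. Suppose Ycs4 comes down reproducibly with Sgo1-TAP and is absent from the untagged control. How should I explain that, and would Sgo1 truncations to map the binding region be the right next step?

Let's draw what the beads collect: Sgo1-TAP and everything attached to it. After 30 minutes in formaldehyde and brief sonication, that includes chromatin fragments hundreds to thousands of base pairs long, with their resident proteins fixed in place. In nocodazole, Sgo1 and condensin both concentrate around centromeres.

Now suppose they never form a complex. We would still expect Ycs4 in the pull-down, reproducibly, because they share those fragments. The untagged lane would still be blank, because it captures no Sgo1 chromatin. Since a blot can detect a tiny fraction of the input, this route could easily supply the whole band.

So we would report that Sgo1 and condensin associate in cross-linked extracts, consistent with either a complex or shared chromatin. Truncations are premature: any deletion that stops Sgo1 reaching the pericentromere would lose Ycs4, and we could mistake a localisation region for a binding region.

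We should first repeat the pull-down without formaldehyde, with and without Benzonase and magnesium, confirming DNA digestion and comparable Sgo1 recovery. We would also blot for histone H3 to track chromatin carry-over. Digesting the fixed extract is less decisive, because neighbours joined by protein cross-links stay joined.

If Ycs4 survives in the native, digested sample, we have good evidence for a complex, and truncations with localisation checks make sense. If it disappears, the association is either chromatin-dependent or too labile to survive extraction, and binding between purified proteins is our next test.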